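When does good growth show that something isn't needed? Bacteria stripped of a mutation required for using a nutrient may still grow on it, erratically. If the preculture contained that nutrient, it has probably enriched new mutants that solve the problem again, so the original mutation appears unnecessary.

Yeast from a deletion collection can also mislead. They may withstand a long drug exposure that is lethal to new knockouts of the same gene, probably because repeated passage has favoured compensating mutations. In each case, fitter descendants seem to stand in for the intended strain.

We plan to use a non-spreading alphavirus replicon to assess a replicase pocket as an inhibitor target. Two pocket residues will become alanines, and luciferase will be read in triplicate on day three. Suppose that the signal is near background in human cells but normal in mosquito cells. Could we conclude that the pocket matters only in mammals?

That inference spans many rounds of reproduction, during which any variant relieved of a defect gains ground. The three days act as the preculture or passaging, and revertant RNAs as the fitter descendants. Their light would make a pocket needed in both hosts seem idle in one. Since this selection occurs within the test, changing the preparation cannot be relied on to prevent it.

Wildtype can overtake a double mutant in one host's cells by 48 to 72 hours, so conclude nothing until these steps are done:

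1. Save input transcript, and collect RNA at 24, 48 and 72 hours.
2. Remove template DNA, amplify across the pocket codons by RT-PCR, and examine the sequencing traces for mixed peaks.
3. If wildtype increases, record a cost in mosquito cells too, and repeat from a newly verified clone to address contamination.
4. Accept tolerance only with an unchanged replicon sequence and wildtype-like early kinetics.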